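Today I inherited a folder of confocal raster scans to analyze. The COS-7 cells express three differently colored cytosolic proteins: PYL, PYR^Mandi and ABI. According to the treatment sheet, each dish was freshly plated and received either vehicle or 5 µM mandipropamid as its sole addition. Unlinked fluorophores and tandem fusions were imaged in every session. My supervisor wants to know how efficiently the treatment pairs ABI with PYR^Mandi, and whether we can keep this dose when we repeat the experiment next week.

With these two related receptors in one cell, I should think about which ligand could reach the wrong one. The troublesome case is micromolar ABA-AM, because PYR^Mandi retains a weak response to its parent's ligand even with PYL competing. That would call for titrating ABA-AM down to roughly 200 nM.

These dishes received only mandipropamid or vehicle, however. The leak runs one way, and mandipropamid does not detectably activate PYL even at 5 µM. I have no selectivity problem to solve, so I will do the normal binding analysis.

1. I will separate the three colors spectrally and keep cells in which no intensity exceeds another by more than threefold.
2. From the raster correlations, I will extract the autocorrelation amplitudes for PYR^Mandi and ABI, Gp and Ga, and the cross-correlation amplitude, Gpa.
3. I will inspect the diffusion fit to each cross-correlation. If its parameters make physical sense, I will keep the amplitude. If there is only noise and no meaningful convergence, I will record zero, as I expect for many vehicle cells.
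4. I will calculate Q = max(Gpa/Gp, Gpa/Ga), which reflects how much of the less abundant partner is bound.
5. I will turn that into an efficiency with (Q − U)/(T − U), where U and T are the unlinked and tandem values from the matching session. This removes the baseline and allows for the fact that even fully linked tags correlate imperfectly.
6. I will summarize treated and vehicle cells by session and plot the spread.

I can report any increase over vehicle as mandipropamid-induced PYR^Mandi–ABI binding, with no further correction. Provided that it is large enough for our purposes, next week's dishes can have the same 5 µM.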